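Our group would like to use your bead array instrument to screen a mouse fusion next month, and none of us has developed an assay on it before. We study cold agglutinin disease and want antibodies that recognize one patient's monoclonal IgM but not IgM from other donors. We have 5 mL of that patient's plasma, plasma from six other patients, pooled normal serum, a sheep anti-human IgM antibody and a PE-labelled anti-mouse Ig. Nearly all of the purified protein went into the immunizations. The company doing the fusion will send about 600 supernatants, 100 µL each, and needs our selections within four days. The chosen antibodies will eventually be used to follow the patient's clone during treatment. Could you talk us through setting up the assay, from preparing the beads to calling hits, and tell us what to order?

I'd capture each donor's IgM on a different bead region using your sheep antibody, so every supernatant is tested for binding and specificity in one well, without purified protein.

Assuming a Luminex-type instrument, order nine compatible magnetic carboxylated bead regions (about 2.5 million beads each), an EDC/sulfo-NHS coupling kit, a dozen plates, BSA, normal sheep serum, a mouse IgG anti-human µ monoclonal, and irrelevant mouse IgM and IgG controls. You'll also need a plate magnet. Check that your PE conjugate is Fcγ-specific and adsorbed against human and sheep Ig, and order one if not. Anti-human IgM can capture mouse IgM even after adsorption on mouse Ig, so with a general anti-mouse Ig, IgM secretors may light up every region whatever their specificity. Ask the company for preimmune serum, immune serum and culture medium.

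Couple the sheep antibody, free of Tris, azide and carrier protein, at about 5 µg per million beads. Load eight regions separately for an hour with your patient, the six others and the normal pool, starting at 1:100 to 1:1,000. Leave the ninth unloaded. Warm the plasma to 37°C before sampling and load warm, because these IgMs can precipitate in the cold. Wash thoroughly and pool just before use to limit IgM exchange.

Mix 1,000 to 1,500 beads per region with 25 µL supernatant and 25 µL PBS containing 1% BSA, 0.05% Tween and 1% sheep serum. Shake for an hour in the dark, wash, add PE conjugate at 2 to 4 µg/mL for 30 minutes, wash and read at least 50 beads per region.

Rehearse beforehand. The anti-µ should show comparable loading, and immune serum preabsorbed with normal human serum should favour your patient. Irrelevant mouse IgM and IgG at supernatant-like concentrations should read at background on all nine regions. Compare pooled and separate beads. If specificity blurs, use parallel capture ELISAs on patient and normal IgM.

Screen the seven plates over days one and two, and retest and isotype the hits on day three. As starting criteria, pick wells with median fluorescence at least ten times medium and five times every other region. Favour those that still bind in 10% normal serum, since monitoring demands that selectivity, and send your best 10 to 20 for subcloning. Freeze most of the patient's plasma in aliquots as your future baseline.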